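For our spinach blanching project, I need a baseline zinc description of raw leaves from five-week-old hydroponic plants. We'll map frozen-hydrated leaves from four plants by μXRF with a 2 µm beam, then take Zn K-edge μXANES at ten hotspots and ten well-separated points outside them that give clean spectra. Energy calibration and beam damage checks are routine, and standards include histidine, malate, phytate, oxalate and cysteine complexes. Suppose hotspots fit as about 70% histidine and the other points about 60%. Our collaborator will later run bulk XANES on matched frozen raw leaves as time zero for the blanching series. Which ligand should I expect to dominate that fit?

Histidine leads in both of your groups of points, so carrying it over to the bulk is tempting. Bulk XANES, however, weights every zinc atom equally, and the prediction only follows if those points represent where most of the zinc sits. Hotspots alone probably do not. As an illustration, spots ten times brighter than their surroundings over one percent of the area hold only about a tenth of the metal.

The ten outside points would close that gap, except that they must give clean spectra. Ordinary hydrated spinach contains only several to perhaps ten micrograms of zinc per gram, which is hard to measure well with a 2 µm beam. Usable points are therefore likely to be minor veins or other locally enriched structures. Spacing them widely does not remove that selection, and their resemblance to the hotspots may simply mean you sampled similar tissue twice. The faint mesophyll could hold most of the zinc while contributing hardly any spectra.

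Much of that tissue's volume is acidic vacuole, where protonation makes histidine a poor competitor. Spinach also accumulates a great deal of oxalate, which binds zinc considerably more strongly than malate does. Phytate is more important in seeds and roots, while protein cysteine should contribute a minority share.

Preparation is unlikely to separate the two measurements, since both use matched frozen raw leaves and you check calibration and damage. Fitting ambiguity matters somewhat more, because nitrogen and oxygen donors look similar and oxalate can trade against malate. That blurs the percentages, but gives no reason to trust the selected points more.

I would expect oxalate to lead the bulk fit, possibly with part of its share assigned to malate, and histidine to come lower. I put carboxylate dominance at somewhat better than even, and am much surer that your 60 to 70% cannot be assumed for the whole leaf. Describe those figures as local speciation, and let the bulk spectrum define time zero.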